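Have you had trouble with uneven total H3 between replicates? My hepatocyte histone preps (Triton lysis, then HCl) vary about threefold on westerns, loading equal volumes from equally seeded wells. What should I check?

My best bet is uneven recovery during the prep, which loading by volume carries straight onto the blot. The nuclear pellet is small and easily lost after Triton. Scrape consistently, spin at about 6,500 g for ten minutes at 4°C, and remove the supernatant with a pipette. Resuspend completely in a fixed volume of 0.2 M HCl and extract overnight in the cold, since clumps extract poorly.

Next comes cell number. Hepatocytes settle quickly and attach variably, so equal seeding rarely guarantees an equal harvest. Mix between wells when plating, and photograph them before lysis.

To find the cause, run equal volumes of your existing extracts on a 15% gel and stain with Coomassie. If all four core histones vary together, it's recovery or cell number, and strong H3 in the acid-insoluble pellet points to incomplete extraction. An extra H3-reactive band just underneath suggests clipping, so use fresh protease inhibitors and work quickly. If the stain is even, suspect transfer and use 0.2 µm membrane, checked with Ponceau. Neutralize any sample that turns the loading dye yellow with a little Tris.

Next time, quantify by Bradford and load 1 to 2 µg, as H3 saturates easily, then normalize each mark to total H3. If small wells remain erratic, lyse directly in SDS buffer and sonicate.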